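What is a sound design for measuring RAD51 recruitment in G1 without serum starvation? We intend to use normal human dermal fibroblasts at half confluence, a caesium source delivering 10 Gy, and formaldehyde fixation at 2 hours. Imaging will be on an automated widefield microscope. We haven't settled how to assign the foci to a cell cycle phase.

Accepted answer: Your population keeps moving between treatment and readout. In any such experiment, the stage where you find a mark may be later than the stage where it was made.

A fibroblast damaged in G2 or mitosis can divide and put two damaged nuclei into your G1 count. That probably happens even within 2 hours of 10 Gy, so you could credit G1 with a response it never mounted. A brief EdU label won't flag these cells, because their replication was already over.

Assign the foci by comparing cultures with and without division. Give sham and irradiated dishes either vehicle or 50 ng/mL nocodazole, continuously from 1 hour before exposure until fixation. Include EdU throughout to exclude early S, and score nonmitotic, 2N nuclei with neither EdU nor CENP-F. Subtract the matching shams and verify that the drug spares S/G2 foci. Treat signal lost under the block as probably inherited, and base any G1 claim on what remains.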